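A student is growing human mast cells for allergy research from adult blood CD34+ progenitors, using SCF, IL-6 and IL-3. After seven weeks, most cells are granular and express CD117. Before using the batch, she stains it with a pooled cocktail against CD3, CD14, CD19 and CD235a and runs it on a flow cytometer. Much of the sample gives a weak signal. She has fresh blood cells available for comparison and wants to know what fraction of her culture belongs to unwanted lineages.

Draw the cocktail gate on cells stained with the whole panel, but with every cocktail antibody exchanged for a control matched in isotype, fluorochrome and concentration.

**Question 1. Why does this matter more than any other step?**

Mast cells hold antibodies nonspecifically, apparently through their granules, and Fc blocking may not prevent it. The usual fluorescence-minus-one (FMO) tube shows autofluorescence and spillover, but contains no cocktail antibodies to stick. Mast cells can therefore spread above its boundary and pass for contaminants. If nine tenths of a batch were mast cells and a third of those crossed, about 30% of the batch would be misclassified.

**Question 2. How should she stain and gate?**

She should give FcεRIα its own channel alongside CD117 and cover myeloid cells with suitable human markers. For every batch and harvest age, she needs a full stain, an FMO and the isotype tube, each preincubated with heparin and Fc block. A second isotype tube goes without heparin. The right dose, found by prior titration, is the smallest that pulls isotype staining close to the FMO while leaving fresh blood positives undimmed. The gate goes above the dim cells in the treated isotype tube, for example at the 99.5th percentile. Without heparin, she should still gate on isotypes.

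**Question 3. How does she verify and report the result?**

She subtracts the percentage of FMO events above the FMO boundary from the percentage of isotype events above that same boundary. This excess should consist mostly of mast cells and shrink with heparin. If it does not, she investigates dead cells, surplus antibody and compensation. Fresh blood positives must remain above her gate, and other weak channels need their own isotypes. She reports the cocktail-positive fraction and divides the negative cells by FcεRIα status. An FMO is adequate if both controls agree. This approach rests on qualitative evidence from mouse cultures, so these checks must establish whether the suggested settings suit human cells.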